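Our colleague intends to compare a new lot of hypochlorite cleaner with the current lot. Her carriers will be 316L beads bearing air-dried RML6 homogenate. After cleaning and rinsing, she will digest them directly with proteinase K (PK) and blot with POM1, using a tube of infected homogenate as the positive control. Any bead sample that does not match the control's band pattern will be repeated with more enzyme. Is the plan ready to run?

It needs uninfected beads and a different rule for repeats. The tube control will give a core about 6–8 kDa smaller than undigested prion protein. Contaminated beads give weaker bands that remain at the undigested positions, and beads coated in this way transmit disease to mice. She would be rejecting true positives, and raising the enzyme dose until the patterns match could erase the evidence she wants. Poor penetration of PK into dried deposits is one possible reason for the difference, though it is untested.

I recommend the following procedure, within her existing prion containment.

1. Prepare a second set of beads with uninfected brain homogenate, and dry it alongside the infected set.
2. Divide both sets among the new lot, the current lot and water. Match contact times and rinses exactly, so that each infected group has a true partner.
3. Keep an undigested portion from every group. Cover the other portion with 20 µL of phosphate-buffered saline containing 25 µg/mL PK for 30 minutes at 37°C, shaking at 1,100 rpm.
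4. Blot all portions together with undried infected and uninfected homogenate, each with and without PK.
5. Read the digestion controls first. Water-treated uninfected beads should show a strong signal before digestion, every uninfected group should be clear afterwards, and the infected tube control should shift. If uninfected bands persist or the tube control stays put, adjust the digestion and repeat.
6. Confirm that water-treated infected beads keep a signal after PK. A blank here means that coating and recovery need checking before either lot is judged.
7. Compare the lots using all the prion protein that survives on infected beads, at either position.

If both lots give blank lanes, she can report that neither left detectable resistant protein, which does not demonstrate loss of infectivity. If either leaves bands while the controls behave, she should record residual contamination for that lot and keep the enzyme dose unchanged.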